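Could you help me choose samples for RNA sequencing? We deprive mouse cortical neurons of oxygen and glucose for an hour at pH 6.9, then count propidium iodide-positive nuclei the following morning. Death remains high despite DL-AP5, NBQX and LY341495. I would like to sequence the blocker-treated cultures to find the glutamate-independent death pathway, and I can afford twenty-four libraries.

Counts like yours arise from every injury route still operating, and glutamate can drive one despite your cocktail. At pH 6.9, it directly potentiates the acid-sensing channel ASIC1a, as does the L-isomer in DL-AP5. Even a cocktail made with pure D-AP5 can raise extracellular glutamate severalfold during deprivation and worsen ASIC-dependent death. Your libraries could therefore describe an injury that glutamate and your drugs helped cause.

Before sequencing, compare vehicle, 50 µM D-AP5 alone, and D-AP5 with 10 µM NBQX and 10 µM LY341495. Most importantly, run every arm with and without ASIC1a inhibition or knockout. Match pH within 0.02 units after adding drugs, and assay medium glutamate when deprivation ends.

If removing ASIC1a activity reduces the remaining death, that channel contributes. If D-AP5 protects only then, suspect a masked NMDA receptor component. The supporting evidence is narrow, so let this pilot decide. Should it implicate ASIC1a, sequence vehicle and the revised cocktail, each with and without ASIC1a activity, from six independent preparations. Drop the label "glutamate-independent" for now.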